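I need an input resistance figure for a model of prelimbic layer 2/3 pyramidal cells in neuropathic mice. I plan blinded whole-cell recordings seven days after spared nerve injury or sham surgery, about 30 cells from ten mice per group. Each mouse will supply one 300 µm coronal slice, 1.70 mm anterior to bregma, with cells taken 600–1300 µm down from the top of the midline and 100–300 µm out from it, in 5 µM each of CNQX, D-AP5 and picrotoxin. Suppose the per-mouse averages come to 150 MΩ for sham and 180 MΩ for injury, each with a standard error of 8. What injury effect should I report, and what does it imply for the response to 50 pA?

Input resistance is the steady voltage change per unit of injected current, and it depends on membrane area and the channels open near rest. With fast synaptic transmission largely suppressed, your measurement mainly reflects the cells' intrinsic properties. Cells from one animal share its surgery and slice preparation, so the per-mouse average is the right unit, giving ten observations per group.

Those properties also vary with layer and subregion, which raises the question of whether recording position could account for a 30 MΩ gap. For that to happen, cells from injured mice would have to come systematically from different places than cells from shams. You are using the same coronal level and the same narrow superficial band in both groups, and blinding keeps you from choosing cells according to treatment. The remaining variation in position adds scatter that your standard errors already include, so I would take the difference at face value.

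**Report an increase of 30 MΩ, or 20%, seven days after injury.** The standard error of the difference is √(8² + 8²), or about 11.3 MΩ. That gives t ≈ 2.65 with 18 degrees of freedom, a two-sided p of about 0.016, and a 95% confidence interval of roughly 6 to 54 MΩ.

By Ohm's law, **50 pA produces a steady depolarisation of about 7.5 mV in sham cells and 9.0 mV after injury**, provided the response stays in the approximately linear range near rest. The extra 1.5 mV has an interval of roughly 0.3 to 2.7 mV. Both responses should normally remain subthreshold, although injured cells would need about 17% less current to reach any given depolarisation.

Use 150 MΩ for the sham model and 180 MΩ for the injury model, equivalent to lowering resting input conductance from about 6.7 to 5.6 nS.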